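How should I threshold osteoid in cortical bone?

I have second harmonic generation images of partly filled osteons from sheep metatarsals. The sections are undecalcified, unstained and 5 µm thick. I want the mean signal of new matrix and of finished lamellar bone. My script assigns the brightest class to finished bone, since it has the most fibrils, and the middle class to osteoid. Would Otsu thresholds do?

Best answer: Your labels are probably backwards, whichever threshold you choose. In such sections, expect the deep osteoid to be brighter than the bone beside it, although it holds far fewer fibrils. Ordered collagen molecules suffice for the signal, and mineral possibly weakens it. Your script would add a ring of osteoid, around 8 µm wide, to the bone.

Simply swapping labels is unsafe, because some surfaces lack this layer and superficial osteoid need not be bright. Let mineral define the classes. Take the exact section you imaged for backscattered electron imaging or calcium and phosphorus mapping, and overlay the results by matching osteocyte lacunae. Avoid matching canal outlines, as the mineral image may miss osteoid.

Treat the signal-positive, mineral-poor ring touching bone as candidate deep osteoid. Under rotating crossed polarizers, it should show birefringent bands continuous with the lamellae. Then divide its background-subtracted mean by that of nearby, similarly oriented, fully mineralized bone, using unsaturated images. The evidence is limited and no standard ratio exists, so estimate yours animal by animal.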